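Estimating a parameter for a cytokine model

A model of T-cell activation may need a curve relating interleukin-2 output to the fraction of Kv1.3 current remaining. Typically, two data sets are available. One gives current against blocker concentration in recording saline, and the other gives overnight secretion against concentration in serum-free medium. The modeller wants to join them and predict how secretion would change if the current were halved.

Matching the data by concentration assumes equal potency in both liquids. Yet medium can weaken a blocker within minutes, even without serum. The model would then overstate block and make secretion appear too insensitive to lost current.

Rebuild the current axis first. Prepare doses from the saline working concentration to several tens of times higher in fresh saline, in medium warmed for 15 minutes, and in medium incubated overnight with T cells. Apply each to voltage-clamped Kv1.3-expressing cells. Calculate the fraction remaining as current with drug divided by current in the matching drug-free solution.

Plot secretion per cell against the fractions measured in medium, extending the doses until block remains strong overnight, and read the prediction at 0.5. If early and overnight samples disagree, report predictions from both. Before trusting high doses, check a second blocker, another secreted product, and cells expressing related channels but lacking Kv1.3.

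Do not substitute a fixed multiplier, since the evidence for such losses is too limited. If the saline and medium curves agree, the original axis stands.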